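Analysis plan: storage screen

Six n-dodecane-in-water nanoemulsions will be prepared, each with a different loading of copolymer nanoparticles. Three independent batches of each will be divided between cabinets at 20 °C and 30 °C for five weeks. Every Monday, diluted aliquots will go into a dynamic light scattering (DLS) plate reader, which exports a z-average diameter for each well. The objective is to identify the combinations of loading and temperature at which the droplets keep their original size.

The primary outcome will be the change in the whole size distribution, especially its width, measured by analytical centrifugation. Dodecane is soluble enough in water to undergo Ostwald ripening, and in such emulsions the z-average can stay level for weeks while the distribution broadens or splits. Extra wells cannot remedy this, because a plate reader, like any DLS instrument, observes all sizes together. Centrifugation separates them before detection.

1. Each batch will be run fresh and then weekly, starting with 1% v/v droplets in 2 mm cells and speeds stepped from 500 to 4000 rpm.

2. Creaming velocity v will be converted to diameter by d = √[18ηv/(Δρa)], where η is the aqueous viscosity, Δρ the density difference and a the centrifugal acceleration. We will use 0.75 g/cm³ for the droplets. This neglects their denser shell, so we will interpret relative changes only.

3. Volume-weighted cumulative distributions will be overlaid. We will report the mean, the distribution's standard deviation and any coarse tail or second population. A change towards larger or more widely spread sizes that exceeds replicate scatter will count as coarsening, whatever the z-average does.

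4. As supporting checks, we will export DLS polydispersities and search for large droplets by optical microscopy.

5. Controls made with squalane, which is far less soluble, will be aged alongside. Little change in these at 20 °C, together with growth in dodecane, will point to ripening.

We expect faster coarsening in the warmer cabinet and at higher loadings. However, evidence for hidden growth is limited to a few related copolymer systems, so we will neither assume it nor apply a correction factor.

If centrifugation is unavailable, a clear rise in polydispersity will be reported as broadening. Any condition supported only by an unchanged z-average will be recorded as "extent of coarsening undetermined".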